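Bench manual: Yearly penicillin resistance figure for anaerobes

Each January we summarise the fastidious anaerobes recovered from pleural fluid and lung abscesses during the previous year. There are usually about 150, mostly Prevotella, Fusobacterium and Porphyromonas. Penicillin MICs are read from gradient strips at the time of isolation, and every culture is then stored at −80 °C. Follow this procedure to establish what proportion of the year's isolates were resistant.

1. Treat the strip tally as provisional. Penicillin strips tend to read low in such organisms and may miss up to roughly half of the resistant isolates. Confidence limits do not allow for this. The evidence is sparse and the loss may be small in some genera, so never scale the tally by an assumed factor.

2. Recover all strip-susceptible isolates, or a randomly chosen portion, for agar dilution. This is the essential step, because checking resistant calls alone can never bring a missed isolate to light. Add the strip-resistant cultures for confirmation.

3. Prepare a doubling series of penicillin that brackets the breakpoint, in Brucella agar with hemin, vitamin K and 5% sheep blood. Inoculate about 100,000 colony-forming units per spot. Run reference strains and drug-free plates to verify potency and growth.

4. Incubate anaerobically and read at 48 hours, allowing extra time only when the drug-free controls have grown poorly. Interpret both methods with an identical breakpoint, so that differences reflect the measurements.

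5. Tabulate agreement. Require at least 90% of MIC pairs to fall within one doubling dilution and at least 90% of categories to match. Flag pairs that merely straddle the breakpoint, since ordinary variation can change their category.

6. Work out the very major error rate as false-susceptible isolates divided by reference-resistant isolates. The target is 3% or less. Using the whole collection as the denominator hides failures among isolates that had no resistance to detect.

7. Issue the reference result as the year's figure. For a sampled retest, calculate p + (1 − p)q, with p the confirmed strip-resistant fraction of the collection and q the fraction of retested strip-susceptibles that proved resistant. The error rate in step 6 is then (1 − p)q divided by this total, which allows for the cultures left in storage.

8. When agar dilution cannot be arranged, cross-check with nitrocefin, remembering that a negative beta-lactamase test leaves resistance possible. Report the count, percentage and interval as strip results, and add: "Susceptible results were not verified. Strips can miss penicillin resistance in these organisms, so it may be considerably more common than shown."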